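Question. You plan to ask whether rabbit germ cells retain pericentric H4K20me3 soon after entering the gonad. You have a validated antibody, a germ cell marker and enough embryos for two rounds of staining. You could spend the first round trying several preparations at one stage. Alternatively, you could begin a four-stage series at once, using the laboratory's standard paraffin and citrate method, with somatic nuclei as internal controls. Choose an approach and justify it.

Model answer. The series would use success in one cell type to certify failure in another. This is unsafe because how well a target shows after processing can depend on the state of the cell. If that state changes during development, a changing artefact can even produce a persuasive time course.

In mouse at day 11.5, germ cell H4K20me3 can appear almost absent although it is only reduced, while somatic cells stain normally. Citrate retrieval alone does not prevent this. Altered epitope availability is suspected, but with no established mechanism, the same behaviour in rabbit is a possibility to test. If it occurs, the series would assign a date to an erasure that does not happen.

The preparations should therefore be compared first, and should include more fixation, which is what preserves the mouse signal. Alongside the standard paraffin slides, stain cryosections with and without on-slide post-fixation for 30 minutes at 37 °C in 4% paraformaldehyde. Also make drying-down nuclear spreads from fresh gonads, and keep imaging settings identical within each comparison. A false negative should reveal itself as germ cell signal in post-fixed sections or spreads that the routine slides lack. Choose the method for the series accordingly, and describe the mark as lost only when extended fixation and spreads both support it.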